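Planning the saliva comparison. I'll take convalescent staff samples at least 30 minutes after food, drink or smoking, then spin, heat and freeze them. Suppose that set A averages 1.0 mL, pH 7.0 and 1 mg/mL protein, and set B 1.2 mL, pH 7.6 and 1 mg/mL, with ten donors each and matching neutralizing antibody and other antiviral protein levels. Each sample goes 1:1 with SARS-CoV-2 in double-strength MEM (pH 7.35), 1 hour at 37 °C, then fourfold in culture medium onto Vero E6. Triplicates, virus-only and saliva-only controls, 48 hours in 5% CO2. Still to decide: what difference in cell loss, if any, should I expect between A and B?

With antibody, antiviral proteins and total protein matched, I'm left with volume and pH. Collected volume shouldn't matter, because I use the same aliquot from each donor and the concentrations are alike.

Could pH matter? Virus stability and entry can both depend on it, and saliva becomes more alkaline as it loses CO2 during handling. But my sets start only 0.6 units apart, on either side of the medium's 7.35. Saliva usually has roughly 5 to 15 mM bicarbonate, while normally buffered MEM at working strength has about 26 mM, so mixing should shrink the gap to a few tenths at most. SARS-CoV-2 stability and antibody binding change little over that range in an hour. I would need a much larger excursion to inactivate an appreciable share of the virus.

After the fourfold dilution, saliva makes up at most an eighth of the liquid, and the medium and 5% CO2 set the pH for both groups. That leaves little room for an effect on entry or cell health, and my saliva-only wells would reveal direct damage.

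I expect no meaningful difference in cell loss between A and B. Any protection relative to the virus-only wells should be about equal in the two sets.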